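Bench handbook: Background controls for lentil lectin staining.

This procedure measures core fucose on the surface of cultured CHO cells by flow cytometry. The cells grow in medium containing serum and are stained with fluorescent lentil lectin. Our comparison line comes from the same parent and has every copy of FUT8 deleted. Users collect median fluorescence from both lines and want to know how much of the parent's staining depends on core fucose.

1. Check what the deletion removes. Precursor-supply knockouts can keep some sugar, for instance by salvaging fucose from serum. FUT8 is the sole transferase that attaches core fucose, so that concern does not apply.
2. Stain both lines together at the working lectin concentration, with unstained samples, because controls must be seen in the actual readout.
3. Subtract each line's unstained median to remove autofluorescence.
4. Subtract the knockout's corrected value from the parent's. Report the difference as staining that depends on core fucose, since the knockout is a sound background control.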